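Cloning amplified transcripts is supposed to reveal which sequence a plant expresses. From my reading, though, duplicated first exons can give two messages that amplify unequally, so the choice of primer decides which seems dominant, however often one repeats it.

Species-specific probes are supposed to apportion mixed malaria infections. One can pass its controls and still miss parasites, possibly because folded RNA blocks it, boosting its rival's share. The mechanisms differ, but both confuse recovery with abundance.

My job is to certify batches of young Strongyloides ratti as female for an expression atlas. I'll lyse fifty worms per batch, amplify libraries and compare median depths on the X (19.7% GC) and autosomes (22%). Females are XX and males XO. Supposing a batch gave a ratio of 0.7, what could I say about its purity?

I too would be trusting shares measured after a selective step, where the disfavoured member reads low. My X could be the overlooked transcript or unstained parasite. I'd calculate 60% males and perhaps discard a perfect batch.

In fact, 0.7 is compatible with no males. Amplified XX libraries from this worm can give about 0.68, probably through that small GC difference. Labs don't all agree, so I need to check my own baseline. I'll sequence replicate libraries of infective larvae, which are always female, matching input, polymerase, cycles, platform and filters. Using their ratio b, I'll convert each batch's ratio R to 2(1 − R/b), and reject it only if that exceeds zero beyond replicate uncertainty.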